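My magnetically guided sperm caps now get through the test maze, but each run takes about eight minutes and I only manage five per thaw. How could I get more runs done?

Five runs is about 40 minutes, so I'd guess fading motility is your limit. The best gain is usually to keep the sperm in reserve and couple small batches as you need them.

1. Hold the stock better. Remove the freezing extender with a gentle wash (about 300 g for 5 to 10 minutes) or a density gradient. Assuming bull sperm, keep them dark at room temperature in HEPES-buffered TALP with 3 to 6 mg/mL BSA, where they often stay usable for a few hours. Leave out heparin and caffeine, which can shorten their useful life.
2. Stagger the preparation. Warm and couple the next aliquot at 37 °C during the current run.
3. Cut the changeover. Have several mazes prefilled and warm, with their ports covered against evaporation.
4. Screen the swimmers. Watch each for ten seconds and reject any below a fixed speed, recording how many you reject.

To check what will help, compare the reserve with the cells in the maze after run five. If only the reserve swims well once warmed, fresh aliquots should solve it. If both are sluggish, try another freezing batch, or cut straws under liquid nitrogen and thaw half at a time. If free cells in the maze are lively but caps stall, block the surfaces with 1% BSA for 30 minutes.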